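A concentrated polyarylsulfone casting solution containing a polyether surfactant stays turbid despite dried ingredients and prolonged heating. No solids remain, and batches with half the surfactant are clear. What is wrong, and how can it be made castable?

Most likely the surfactant has exceeded its miscibility limit, and the turbidity is fine droplets of a second liquid phase. Dry ingredients, no remaining solids and clear batches at half the loading all fit. Some of these mixtures demix on heating, so try chilling before reformulating. With 20 wt.% polyphenylsulfone and 10 to 15 wt.% Pluronic F127 in NMP, no warm hold clears the dope, but chilling homogenises it, and demixing resumes slowly enough at room temperature to allow casting.

Finish all heating and degassing, gently remix any layers, then chill the sealed flask to about −16 °C, even if it gels. The time needed is uncertain, so start with overnight and go longer if haze remains. Let it return to 20 to 25 °C, sealed and unheated. Once it is clear and free of lumps, cast promptly with the knife and plate at room temperature. It is only metastable, so avoid warming it and watch a spare portion for returning haze.

Other polymers, grades or solvents may behave differently, so test sealed portions with that cycle and at room temperature, about 40 °C and about 60 °C. If one clears only when warm, cast at that temperature, with the knife and plate held there too. Droplets under a microscope, or layers after centrifuging, confirm liquid phase separation. If a fine sediment appears instead, suspect crystallised cyclic oligomer, particularly with polysulfone after long standing, and filter it out or try another polymer lot.

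If nothing clears it, use less surfactant. Make small samples at 50, 65 and 80% of the present loading, keeping the polymer concentration constant, and leave them sealed at casting temperature for a day or two. Choose a loading a little below the first that clouds. To rescue the existing batch, blend it with an equal mass of surfactant-free dope at the same polymer concentration, which gives the composition already known to be clear.

If the full surfactant loading is essential, lower the polymer concentration by two or three percentage points, accepting a more open and weaker membrane. Alternatively, try NMP if the present solvent is DMF or DMAc, or screen a lower molecular weight surfactant. When the aim is only a hydrophilic surface, replacing part of the surfactant with PVP is another option, although it will change the pore structure.

Avoid casting the turbid dope for anything that must be reproducible. Its droplets coarsen with time and can leave defects, and filtration will not cure an unstable composition.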